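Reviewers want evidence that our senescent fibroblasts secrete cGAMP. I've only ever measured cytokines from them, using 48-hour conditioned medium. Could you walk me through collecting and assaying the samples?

I would collect fresh medium over a shorter period, without ordinary serum and with an ENPP1 inhibitor, then use a competitive 2'3'-cGAMP ELISA. ENPP1 from ordinary serum and the fibroblasts themselves degrades cGAMP, so your usual 48-hour samples could give a false negative.

Prepare senescent and proliferating cells from at least three independent experiments, starting with roughly a million cells per 10 cm dish. Wash twice with warm PBS and add 5 mL of phenol red-free medium containing 10% charcoal-stripped FBS and, to block the cells' own ENPP1, an inhibitor such as STF-1623 at about 1 µM. Stripped FBS can lack cGAMP-degrading activity and avoids starving your proliferating controls. Lots may differ, so check that a spike survives overnight in the medium without cells or inhibitor. Serum-free medium also works, with 0.1% BSA or insulin-transferrin-selenium if the cells need support. Pilot 8 and 24 hours.

Collect onto ice, then spin at 300 g for 5 minutes and 2,000 g for 10 minutes at 4°C. Keep a little fresh supernatant for an LDH assay against a medium-only blank, since reviewers will ask whether dying cells leaked the cGAMP. Heat the rest at 95°C for 10 minutes to stop degradation, clarify and freeze aliquots at −80°C. Count the cells for normalization and save a lysate for intracellular cGAMP.

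Run samples in duplicate, neat and diluted twofold, with standards in identically processed medium. Unlike in your cytokine sandwich ELISAs, more analyte gives less color. Levels may be near the detection limit, so be ready to concentrate five- to tenfold by drying, treating the standard matrix likewise because salts concentrate too. If you use a 3 kDa spin filter, keep the flow-through, as that is where cGAMP goes. Report the amount per million cells over the collection period.

Your strongest specificity control is cGAS knockdown after senescence is established. Also include cell-free medium, a known spike added at harvest to measure processing recovery, and a spiked parallel dish to check survival during incubation. If the ELISA remains borderline, ask a core for solid-phase extraction and LC-MS/MS, which also confirms identity.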